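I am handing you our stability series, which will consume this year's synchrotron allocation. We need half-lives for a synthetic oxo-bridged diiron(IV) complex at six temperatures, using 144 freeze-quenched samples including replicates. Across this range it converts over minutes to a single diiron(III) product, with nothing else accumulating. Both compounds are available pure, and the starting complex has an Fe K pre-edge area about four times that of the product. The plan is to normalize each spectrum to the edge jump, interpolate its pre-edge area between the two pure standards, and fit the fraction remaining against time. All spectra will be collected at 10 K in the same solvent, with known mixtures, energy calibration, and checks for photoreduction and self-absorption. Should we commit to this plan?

Everything rests on whether pre-edge area is linear in the fraction of starting complex. Absorption from separate species adds, and the edge jump measures total iron almost independently of oxidation state. Both compounds contain two irons, so a normalized mixture spectrum is the mole-fraction-weighted sum of the standards. With the product area set to one, the fraction remaining is the measured area minus one, divided by about three.

Pre-edge intensity is known to depend on site symmetry and metal-oxo bonding, and is not a linear measure of oxidation state. That would matter if a mixed-valent intermediate or a side product contributed its own area. Here nothing else accumulates, and the standards are the actual two compounds, so the origin of their fourfold difference does not affect the interpolation.

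Temperature could change a spectrum through spin populations or solvation, making one pair of standards unsuitable for six series. However, only the reactions occur at different temperatures. Every spectrum is recorded at 10 K in the same solvent. Freezing time is also an unlikely source of bias, since the quench is fast compared with a conversion lasting minutes.

Extracting the area could introduce curvature, because the rising edge shifts on reduction and alters the background beneath the pre-edge. The known mixtures test exactly this, and also show the practical precision. Beam reduction of iron(IV) would imitate decay, while self-absorption would distort the pre-edge relative to the jump, but both already have checks, and energy drift is covered by calibration. Differences in sample concentration largely divide out on normalization.

Finally, the allocation might be spread too thinly. It provides 24 samples per temperature, enough for eight times in triplicate, for example. With fourfold contrast and independently measured endpoints, that should define each half-life and reveal a substantial departure from first-order decay. The fractions themselves do not depend on any assumed rate law.

No objection remains that the chemistry or the existing controls leave unanswered, and confidence in the method is high. Commit the allocation to the plan as written.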